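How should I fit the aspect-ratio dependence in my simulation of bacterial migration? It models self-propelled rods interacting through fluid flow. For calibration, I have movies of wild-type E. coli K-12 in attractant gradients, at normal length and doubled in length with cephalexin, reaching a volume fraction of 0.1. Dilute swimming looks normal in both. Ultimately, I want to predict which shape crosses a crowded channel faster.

First establish that your movies show unattached rods. Cephalexin elongation can sharply increase clumping mediated by Antigen 43. A model without adhesion would absorb that into its shape parameter. Neither healthy dilute swimming nor normalization protects you, since sticking depends on encounters.

1. Check both preparations by microscopy or settling at 0.1, after your longest observation time. If they stay dispersed, no deletion is needed.
2. If Antigen 43 causes clumps, delete its gene, flu, and record both lengths again. Other strains may use other adhesins, and genetic elongation needs the same check.
3. Validate the mutant. Untreated, it should resemble its parent in collective motion and chemotaxis. Elongated, it should swim normally and remain dispersed.
4. Cover volume fractions from about 0.0005 to 0.1 at several channel heights. Measure density where you image, since chemotaxis redistributes cells, and verify the gradient with dye.
5. Fourier transform the velocities and calculate E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), with A the imaged area. The high-density peak q* gives vortex size π/q*. Collective amplitude is E(q*) minus its dilute value.
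6. Measure swimming speed v₀ at each density, since it can double. With differential dynamic microscopy, use only the low-q plateau for long cells, as higher q underestimates their speed.
7. Divide drift by the motile fraction and v₀². Normalize to each length's dilute value, because isolated long cells already chemotax better.
8. Plot this coefficient against amplitude. A common curve suggests that length changes the density dependence through flow, as your model assumes.
9. Fit the amplitudes and coefficients, then restore the dilute values, speeds and motile fractions to predict migration.

Do not force collective motion to rise with length. At matched volume fraction, longer cells may show less in channels 30–50 µm high and no difference near 8 µm. The evidence is limited, so test your own geometry, and avoid extrapolating to long filaments or surface swarms.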